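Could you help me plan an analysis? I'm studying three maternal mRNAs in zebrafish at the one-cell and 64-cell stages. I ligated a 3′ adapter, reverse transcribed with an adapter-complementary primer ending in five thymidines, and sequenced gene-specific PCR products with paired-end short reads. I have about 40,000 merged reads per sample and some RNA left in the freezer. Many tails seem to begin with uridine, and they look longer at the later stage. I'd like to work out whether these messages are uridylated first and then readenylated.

Most people would plot base frequencies along the tail and read the order of addition from the plot. But amplicons like yours can show uridine about as often as adenosine at the first position when other methods find little enrichment. All 40,000 reads share one preparation, so reanalysis cannot exclude its bias. Your frozen RNA is what will answer the question.

1. Note what you selected. Those five thymidines favor A-ended molecules, so you cannot fairly count the U-ended intermediates that your model predicts.
2. Take each tail as the bases between UTR and adapter, verifying the junction against the genome. Calculate the uridine fraction at each position as the uridine count divided by the tails reaching that position.
3. Put your main effort into ribodepleted RNA-seq from unligated RNA at both stages. Aim for at least a few dozen junction-spanning reads per transcript and stage, enough to tell about half from a few percent. Sanger clones would check sequencing and processing, but would inherit your ligation and PCR biases. Direct RNA sequencing avoids amplification, although scattered uridines there may be homopolymer miscalls.
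4. Tabulate counts by method for each transcript. Compare separately whether non-A bases occur, how frequent they are and where they fall.
5. Let agreement set your claim. If junction uridine replicates, inspect individual reads for uridine followed by adenosine before proposing that order. If it fails, or coverage is too low to test it, write that it was seen in amplicons and may be technical, and leave out the mechanism.
6. Test the lengthening on a gel, with both stages processed in parallel. Sequencing tends to underestimate length, but the trend may survive even if the uridine pattern does not.

Evidence on this discrepancy is thin, its cause is unknown, and there is no correction factor. Your model could be right, but it needs that second library.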